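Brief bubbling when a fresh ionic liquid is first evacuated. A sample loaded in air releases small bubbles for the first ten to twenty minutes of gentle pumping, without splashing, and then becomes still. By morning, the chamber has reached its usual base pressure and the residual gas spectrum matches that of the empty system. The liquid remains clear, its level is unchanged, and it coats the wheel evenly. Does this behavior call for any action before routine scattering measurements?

No, this is normal degassing, and you can go ahead with your measurements. Ionic liquids take up air and water during handling and release them as small bubbles when first evacuated.

The usual base pressure and a residual gas spectrum matching the empty chamber show that overnight pumping has done its job. The clear liquid, unchanged level and even film likewise give no reason for extra drying or cleaning.

Let the wheel turn at its working speed and temperature as you normally would, then start. Use the same gentle pump-down for future samples, allowing longer for more viscous or hygroscopic ones.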